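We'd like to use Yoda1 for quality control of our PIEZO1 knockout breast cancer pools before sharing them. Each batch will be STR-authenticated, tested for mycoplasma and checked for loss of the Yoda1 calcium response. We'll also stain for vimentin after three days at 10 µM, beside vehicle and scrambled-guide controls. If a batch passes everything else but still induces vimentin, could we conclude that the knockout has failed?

Most people would first suspect contamination with another cell line, which your authentication addresses.

Look instead at how you treat two tests on different timescales as interchangeable. An immediate response closely tracks a drug's target, while a change that takes days may also collect contributions from elsewhere in the cell.

Vimentin is your delayed test, and it can certify a knockout only if its induction requires PIEZO1. If it partly doesn't, even a perfect batch would be rejected.

So that result wouldn't establish failure. Although removing PIEZO1 often abolishes Yoda1's slow effects, vimentin induction can partly persist in a pool with no calcium response. The picture differs from lab to lab, so qualify this endpoint in your own line before using it.

Treat validated null clones, the pool and scrambled-guide cells together for the full three days, each with vehicle, in at least three independent experiments. Include EGF to confirm that vimentin remains inducible. If only the pool and controls respond to Yoda1, suspect surviving functional cells. If the nulls respond too, you can call that portion off-target and drop the stain. Meanwhile, release batches on genotyping and calcium loss, with ATP as the positive control.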